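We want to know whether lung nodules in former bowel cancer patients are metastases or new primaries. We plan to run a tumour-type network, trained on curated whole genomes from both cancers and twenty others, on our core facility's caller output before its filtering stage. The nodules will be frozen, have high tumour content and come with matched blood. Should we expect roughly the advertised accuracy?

Best answer: People will ask about dilution by normal lung, but your high tumour content deals with that.

The difficulty is that a model taught on vetted observations will be reading unvetted ones. Among those, an error that keeps taking the same form is especially dangerous, probably because it resembles a signal and nudges unrelated cases towards the same answers.

Your facility's false calls could do this to every nodule. Expect accuracy below the advertised figure, possibly far below, with metastases and new primaries misassigned. I can't predict which label would gain.

Don't take a collapse to mean that the calls are bad in countless ways. Removing just one context-specific false substitution can win back about four-fifths of what full filtering would, although your pipeline's share needs measuring. Take tumours of known origin from the same facility and score them before and after filtering. Find substitution classes inflated among failed calls across unrelated cancers, and check whether they sit in single-base repeats. Drop each candidate separately, using filter flags to spare real mutations, then rescore and confirm in held-out tumours. For the nodules themselves, use the fully filtered calls.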